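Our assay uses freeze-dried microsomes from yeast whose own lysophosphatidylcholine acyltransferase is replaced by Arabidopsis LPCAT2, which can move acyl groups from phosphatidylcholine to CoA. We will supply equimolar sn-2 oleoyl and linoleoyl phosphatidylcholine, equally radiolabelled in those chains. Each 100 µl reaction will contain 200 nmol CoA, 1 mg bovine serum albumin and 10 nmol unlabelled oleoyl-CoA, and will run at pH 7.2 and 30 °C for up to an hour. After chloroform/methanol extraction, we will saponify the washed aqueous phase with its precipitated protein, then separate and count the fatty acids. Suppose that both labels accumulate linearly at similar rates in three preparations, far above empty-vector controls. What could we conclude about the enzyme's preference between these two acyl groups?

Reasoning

The labelled chains should reach the aqueous phase as acyl-CoA, while phosphatidylcholine and free fatty acids go mainly into the chloroform. Yeast lipases or carried-over substrate could contribute some counts, but both would also appear with the empty vector, and the signal is far above that. I can therefore attribute the transfer to LPCAT2.

The two substrates do meet different backgrounds, because yeast membranes contain oleoyl phosphatidylcholine and essentially no linoleoyl species. At first that looks like selective dilution of the oleoyl label. However, each labelled substrate reacts at a rate set by its own concentration, its specificity constant and the available enzyme. Unlabelled lipid occupies enzyme that both would otherwise use, so that factor cancels in their ratio. With equal amounts and equal labelling, the ratio of counts still measures preference.

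The unlabelled oleoyl-CoA is another asymmetry. Could the enzyme return one labelled product to the lipid faster than the other and disguise a difference? The 10 nmol pool competes with both products for lysophosphatidylcholine, keeping their recapture low while they are scarce. If recapture or hydrolysis were removing much of either, that loss would grow as the product built up, and its curve would flatten. Linear accumulation of both argues against this.

That leaves unequal recovery. Long-chain acyl-CoAs bind albumin and can collect with the precipitate, but that protein is saponified along with the aqueous phase. Both chains have eighteen carbons and should partition similarly. Linoleate oxidises more readily, though an hour at 30 °C and neutral pH is unlikely to destroy enough to hide a substantial preference.

I would conclude, with good confidence, that LPCAT2 shows little or no preference between oleoyl and linoleoyl groups when moving them from the sn-2 position of phosphatidylcholine to CoA under these conditions. The assay supports that reading and can go ahead as planned.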